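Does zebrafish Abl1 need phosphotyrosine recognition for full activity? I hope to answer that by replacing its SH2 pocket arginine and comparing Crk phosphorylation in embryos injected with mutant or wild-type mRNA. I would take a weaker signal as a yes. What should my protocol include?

Compare purified mutant and wild-type initial rates without SH2 ligand, using a short unprimed peptide, equal enzyme and matched activation-loop phosphorylation. Also map ligand-free HSQC differences between their ¹⁵N-labelled SH2 domains onto the kinase-activating surface.

In human Fes, pocket mutation R483M shifts signals on that surface in the isolated domain, with unproven consequences for activity. Such shifts aren't established in Abl, but its SH2 domain also activates through contact, so weaker Crk phosphorylation would be ambiguous. If your mutant lags without ligand, try another pocket substitution before injecting.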